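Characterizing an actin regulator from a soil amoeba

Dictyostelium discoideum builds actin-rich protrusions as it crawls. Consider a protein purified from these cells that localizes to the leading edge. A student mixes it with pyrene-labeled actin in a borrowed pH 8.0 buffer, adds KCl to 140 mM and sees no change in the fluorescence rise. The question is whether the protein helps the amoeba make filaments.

Salt alone does not make an assay physiological, and it can conceal activity by screening binding. Activated mammalian talin-vinculin, for example, appears inactive in 100 mM KCl when cool and alkaline, yet nucleates at 37 °C and pH 7.0. For the amoeba, reproduce its own growth temperature (about 22 °C), cytosolic pH and ionic strength together. Alongside, check for activity in low salt, such as 25 mM KCl. Divide each maximum slope by that of actin alone in the same conditions. Recovery is not assured for other proteins, but two negatives should first cast doubt on the preparation or its activation.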